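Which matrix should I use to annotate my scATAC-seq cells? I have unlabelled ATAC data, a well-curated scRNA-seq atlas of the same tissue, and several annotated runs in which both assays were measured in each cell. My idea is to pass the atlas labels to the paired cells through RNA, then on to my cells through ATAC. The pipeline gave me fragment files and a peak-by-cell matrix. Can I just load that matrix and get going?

You can, but I would go back to the fragment files and make a gene activity matrix first. Keep your paired runs as the bridge, and use that matrix as their ATAC side.

People often skip this because a bridge works without matching features, and peaks preserve distant enhancers. Yet any single cell has reads in only a small fraction of its peaks. Gene totals are less sparse, which is probably why they can yield fewer wrong labels despite discarding detail.

Start by summing fragments across the gene body and the 2 kb upstream. Do it the same way, with the same normalization, for bridge and query. Then take either route below. Expect the input to matter more than the route.

In Seurat bridge integration, compute the bridge's ATAC reduction from gene activity, project your query into that reduction, and transfer the labels as usual.

With partial least squares, proceed as follows.

1. Make Y, with one column for each of the K atlas types, marking members +1 and all others −1.
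2. Regress it on normalized atlas RNA, Y ≈ X_ref B. Cross-validate the number of components, starting at K.
3. Rescale X_bridge B to get S, without converting it to hard labels.
4. Regress S on bridge gene activity by partial least squares again, S ≈ Z_bridge C.
5. Rescale Z_query C and take each row's largest entry as the label. If you also cluster these scores, setting negatives to zero tends to help.

This advice has not been established across tissues, and deep sequencing, better peak selection or enhancer-defined states could favour peaks. To check, harmonize the label names, rotate which run is the bridge, and predict the remaining runs using only ATAC. Compare both inputs, and any candidate normalizations, by averaging the error rates of the individual cell types.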